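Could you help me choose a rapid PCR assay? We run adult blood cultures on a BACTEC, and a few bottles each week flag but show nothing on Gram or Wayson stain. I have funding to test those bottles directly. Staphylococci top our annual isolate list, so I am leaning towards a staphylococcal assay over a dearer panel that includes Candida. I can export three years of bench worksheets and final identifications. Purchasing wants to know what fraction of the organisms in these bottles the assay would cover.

Work out what grows from these particular bottles before you order. Your annual list is dominated by organisms that show up readily on a smear. Staphylococci rarely escape two stains, whereas yeasts do so often enough to outweigh their lower prevalence. Until you have your own figures, plan on yeasts being about half of the isolates, mostly Candida albicans, with very few coagulase-negative staphylococci.

1. Link every flagged culture to its first Gram reading, Wayson result and identification, leaving out quality control samples. Use the worksheets, because the released Gram result may have been revised after a positive Wayson.

2. Group the isolates, keeping C. albicans apart from other yeasts. In each group, count those seen on the first Gram stain (G), those seen only after Wayson (W) and those missed by both (M).

3. Calculate each group's rescue rate, W/(W+M), and double-miss rate, M/(G+W+M). Doing this by group matters most. Expect Wayson to recover most overlooked Gram-negative bacteria but only a small minority of overlooked yeasts.

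4. Divide each group's M by the total M. Add the shares of the organisms each assay targets, splitting groups where necessary. This is the coverage figure for purchasing. It is a ceiling, since detection in these bottles still needs verifying.

5. If your patient mix is changing, multiply each group's expected prevalence by its double-miss rate, rescale the products to sum to one, and use those shares.

6. Confirm that rescued, missed and no-growth cultures add up to all eligible cultures with a negative first smear. Budget for the no-growth bottles too, as they will probably consume most of your tests.

The estimate of one half rests on limited evidence, so put confidence intervals on your shares and add years if the choice remains unclear. Provisionally, I would favour the panel that includes Candida.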